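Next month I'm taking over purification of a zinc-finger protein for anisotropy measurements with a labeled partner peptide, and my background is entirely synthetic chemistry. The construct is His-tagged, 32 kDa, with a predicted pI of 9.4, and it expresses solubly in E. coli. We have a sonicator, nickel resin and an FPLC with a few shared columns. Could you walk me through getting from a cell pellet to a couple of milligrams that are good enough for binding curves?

I'd use nickel affinity, then heparin or cation exchange, then size exclusion. Start with 2 L of culture and allow two days. Your main enemy is bacterial nucleic acid, which clings to basic proteins and distorts binding curves. Keep everything cold, and avoid EDTA, which strips the structural zinc.

- Resuspend each gram of pellet in 5 to 10 mL of 50 mM HEPES pH 7.5, 500 mM NaCl, 10% glycerol, 20 mM imidazole, 0.5 mM TCEP and 10 µM ZnCl2, plus EDTA-free protease inhibitors.
- Sonicate on ice for three to five minutes of total pulse time, 5 seconds on and 10 off. Spin at 20,000 g or more for 30 minutes.
- Bind the supernatant to 2 mL of nickel resin. Wash with 20 column volumes of buffer containing 1 M NaCl to release nucleic acid, return to 500 mM, and elute with 300 mM imidazole.
- Dilute to about 200 mM NaCl just before loading a heparin or SP column, then run a gradient to 1 M over 20 column volumes. If dilution causes clouding, keep the salt higher.
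- Concentrate with a 10 kDa centrifugal filter and run Superdex 75 in 20 mM HEPES pH 7.5, 200 mM NaCl, 5% glycerol, 0.5 mM TCEP and 10 µM ZnCl2. Discard the void peak, which is aggregate.

SDS-PAGE is your TLC, so keep a sample of every fraction until you've seen the gel. Aim for one dominant band and an A260/A280 near 0.6. Above about 0.7, repeat the heparin step, or add a Benzonase digestion with magnesium at lower salt. Quantify by A280 using the calculated extinction coefficient (1 mg/mL is 31 µM), then flash-freeze single-use aliquots.

Add 50 to 100 µM zinc to future cultures at induction, and flush any EDTA from the shared columns. Finally, run a trial binding curve with 0.01% Tween 20 and confirm that unlabeled peptide competes. Cleave the tag only if it causes aggregation or interferes with binding.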